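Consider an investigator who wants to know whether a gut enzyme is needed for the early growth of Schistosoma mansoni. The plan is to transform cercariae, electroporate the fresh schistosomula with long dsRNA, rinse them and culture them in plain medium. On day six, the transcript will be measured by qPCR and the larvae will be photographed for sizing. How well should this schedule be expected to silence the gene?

It should be expected to do very little. Strong knockdown in these larvae depends on dsRNA remaining in the culture, and the rinse takes it away. After a pulse and a wash, gut transcripts hardly change and tegument transcripts drop by only about half. Soaking without any pulse lowers both by more than three quarters, and adding a pulse offers no apparent advantage. My own view is that the larvae take in the dsRNA by swallowing it.

To soak, place about 400 larvae in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml long dsRNA, and leave the dsRNA there for six days. Doses above 90 µg/ml injure the worms and silence no better. Some transcripts outside the gut and tegument respond less well.

Because laboratories differ in their results, run the soak beside the existing protocol in at least two batches, each method with an irrelevant-dsRNA control, and compare day-six qPCR values. If the soak silences the enzyme adequately and at least as strongly, use it for the growth experiment.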